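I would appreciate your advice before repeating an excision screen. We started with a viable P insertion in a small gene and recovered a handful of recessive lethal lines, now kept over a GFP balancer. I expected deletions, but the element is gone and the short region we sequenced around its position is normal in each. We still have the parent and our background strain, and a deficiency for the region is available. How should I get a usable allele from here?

You may already have one. A line can lose the element cleanly yet carry an insertion or deletion of just a few bases 1–2 kb away. Your short read would miss it, and a product covering it would look normal on a gel. The priority is therefore wider sequencing against the parent.

1. Collect nonfluorescent embryos from each balanced stock and extract their DNA. These are your homozygotes.
2. Design overlapping amplicons reaching at least 2 kb to either side of the insertion, and extend them to include the promoter and entire transcript. Allow roughly 5 kb for a small gene.
3. Sequence all of them, however normal the bands appear.
4. Sequence the same interval in the parent, the background strain and any other alleles. The reference assembly alone cannot tell you which differences are new.
5. Retain every change unique to a mutant, including tiny or non-coding ones, and confirm it with an independent PCR. While this work is pending, record that the element is lost, the site is intact, the flanks are unread and the cause is unknown.
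6. Cross each line to the deficiency, independent alleles and mutations in adjacent genes. Failure to complement the deficiency and other alleles implicates your locus. Complementation of the deficiency favors a lethal elsewhere.
7. Confirm the gene by transgenic rescue, and measure its expression and that of its neighbors. A normal RNA level does not rule out a small lesion.
8. If the lethality maps here but the sequence is unchanged, move outward to look for a regulatory mutation.

The evidence for distant lesions is thin. Their frequency and maximum distance are unknown, and their origin during excision repair is inferred, so treat the window as a starting point. Rescue also identifies the gene without proving that a given indel causes death. Should any line turn out to have a deletion that explains its lethality, breakpoint sequencing and rescue will usually be enough.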